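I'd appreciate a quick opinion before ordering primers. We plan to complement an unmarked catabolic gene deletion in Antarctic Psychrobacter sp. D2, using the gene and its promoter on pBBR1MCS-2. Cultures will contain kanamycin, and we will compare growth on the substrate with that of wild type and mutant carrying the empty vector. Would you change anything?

A snap verdict that Psychrobacter needs a different vector would cost you needless cloning. Results do vary between labs, and there is anecdotal evidence of pBBR1MCS-2 failing to establish in some strains, which justifies a preliminary test in an untried isolate. You are using D2, however, where the plain vector works for complementation. Your routine check that transconjugants carry the plasmid will confirm it in your hands. Order the primers, clone into pBBR1MCS-2 and run the growth comparison with kanamycin as you intended.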